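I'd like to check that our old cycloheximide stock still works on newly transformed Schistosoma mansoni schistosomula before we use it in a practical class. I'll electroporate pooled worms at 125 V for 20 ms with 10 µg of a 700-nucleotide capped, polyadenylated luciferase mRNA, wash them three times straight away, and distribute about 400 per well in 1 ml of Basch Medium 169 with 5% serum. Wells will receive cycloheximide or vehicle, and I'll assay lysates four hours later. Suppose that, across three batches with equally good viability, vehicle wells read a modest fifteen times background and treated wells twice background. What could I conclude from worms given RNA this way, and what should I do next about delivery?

What would the drop amount to? Subtracting background leaves 15 − 1 = 14 units with vehicle and 2 − 1 = 1 with drug, so one fourteenth of the signal remains.

Could RNA stuck outside the worms be fooling me? It emits no light until translated, and the medium can't translate it. Contaminating microbes are unlikely to express it after three washes, and bacteria would be insensitive to cycloheximide anyway.

Could treated worms have received less RNA, or simply died? I pooled them and added drug after delivery, and viability was equally good across three batches. Could the drug inhibit the enzyme itself? Cycloheximide acts on ribosomes, and I have no particular reason to suspect it of quenching luciferase so strongly.

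Does the pulse make the worms unusually accessible to drug? It might, but cycloheximide crosses intact membranes readily. Similarly, my RNA may reach mainly superficial cells, which limits what I can say about the whole worm but still gives me parasite ribosomes to test.

Is the remaining signal a sign of a failing stock? Not necessarily, because some luciferase could be made during the washes, before the drug acts. I couldn't claim the stock retains its full original potency, but I only need it to work at this dose.

Would stronger delivery help? A harsher pulse could admit more RNA while injuring cells and suppressing translation, and additional RNA might only compete for the same ribosomes. Fifteen times background already leaves room to see a large, repeatable fall.

I would conclude, with high confidence, that the stock strongly inhibits translation of the delivered message in these schistosomula. I'd leave delivery as it is and use the same cycloheximide concentration in the class, where I'd expect a similarly clear result.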